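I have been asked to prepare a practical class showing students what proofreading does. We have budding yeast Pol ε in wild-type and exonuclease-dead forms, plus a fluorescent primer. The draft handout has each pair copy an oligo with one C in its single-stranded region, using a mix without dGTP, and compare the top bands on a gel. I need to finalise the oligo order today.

I should also order templates with a lone A, G or T. At 200 µM dNTPs, normal human Pol ε passes C roughly as well as its exonuclease-dead form, usually adding A, so the class might see identical lanes. Yeast may differ, and even the human findings are mixed, so I will pilot all four bases. Each reaction will lack the matching nucleotide and contain 200 µM of the others, with DNA in several-hundredfold excess. I will score 100 × full-length / (full-length + stalled) and teach with whichever template best separates the enzymes.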